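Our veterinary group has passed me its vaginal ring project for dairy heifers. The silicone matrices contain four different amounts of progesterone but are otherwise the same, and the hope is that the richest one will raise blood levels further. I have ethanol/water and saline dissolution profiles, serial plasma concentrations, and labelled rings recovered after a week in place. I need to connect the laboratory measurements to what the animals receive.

My first instinct is square-root scaling, but that presumes the silicone is the bottleneck. Progesterone dissolves so poorly that the surrounding fluid might fill to capacity even as the mucosa drains it. Past that point, richer rings would look better in ethanol/water and simply come out of the heifers fuller.

I'll overlay the saline profiles, treating convergence as a warning. The recovered rings will decide the matter, because the idea comes from limited human data and cattle have different fluid volumes. Starting content minus extracted content gives me the actual release.

Next I'll fit each ethanol/water profile with an initial burst plus fast and slow exponential terms. Leaving their sizes alone, I'll divide both rates by (1 + γ) and tune γ to the mean seven-day loss. Four loadings need four values, since pooling them would force the laboratory ranking onto the animals.

Those slowed curves will drive my plasma model, with burst and sustained absorption handled separately. Finally, I'll refit without one middle loading and see whether its predicted peak and area under the curve land within 10%.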